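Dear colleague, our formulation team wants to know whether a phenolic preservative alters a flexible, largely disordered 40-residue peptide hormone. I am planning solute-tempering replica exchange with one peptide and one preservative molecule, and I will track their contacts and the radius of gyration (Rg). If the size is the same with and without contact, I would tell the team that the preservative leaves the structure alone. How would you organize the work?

Reserve half your computing time for the hormone alone, with the same protocol and similar length. In simulations of a disordered androgen receptor fragment, unbound frames are more expanded than a separate ligand-free run, creating apparent compaction. Compact helical states can also become more common there with no change in mean size. For your hormone, leave open whether the two baselines agree.

1. In the room-temperature replica, label frames bound if any peptide and preservative heavy atoms lie within 6.0 Å.
2. Compare bound, unbound and hormone-only Rg using blocking errors. Should the baselines disagree, give both and try extended runs or independent repeats before asserting a size change.
3. Score helicity as Sα = Σ(1 − x⁸)/(1 − x¹²), summing over six-residue windows, with x the Cα RMSD from an ideal helix divided by 1.0 Å.
4. Plot free energy over Rg and Sα. Choose a compact helical region from the hormone-only surface, and vary its Sα boundary.

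Tell the team that no structural effect was detected only if both size and that region's population match the hormone-only run within error.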